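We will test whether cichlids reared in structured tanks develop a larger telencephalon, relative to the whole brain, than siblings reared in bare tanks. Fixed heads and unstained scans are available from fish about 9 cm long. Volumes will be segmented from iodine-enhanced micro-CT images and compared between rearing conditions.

The comparison depends on trustworthy forebrain boundaries. Iodine-laden lenses cause beam hardening, which can depress grey values near the orbits and shift segmented edges. Calibration would leave that error intact.

Both lenses will therefore be extracted before staining. We will open each moistened eye with a short limbal cut, release the lens from its ligament and muscle, and withdraw it without traction. Eye cups will remain in position and braincases unopened, as replenished stain penetrates heads this small in days.

Each head will receive 50 mL of stirred, room-temperature aqueous 1% iodine and 2% potassium iodide (w/v), exchanged daily. Daily pilot scans will refine a provisional four-day duration. Our endpoint is distinct edges, high contrast and a declining interquartile range in the slowest region. Because the lens bias has not been quantified, we will also screen the orbital area against registered baselines.

We will then compare telencephalon volume, adjusting for brain volume and accounting for tank. Regional shrinkage, 100 × (initial width − final width)/initial width, will be reported for each group.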